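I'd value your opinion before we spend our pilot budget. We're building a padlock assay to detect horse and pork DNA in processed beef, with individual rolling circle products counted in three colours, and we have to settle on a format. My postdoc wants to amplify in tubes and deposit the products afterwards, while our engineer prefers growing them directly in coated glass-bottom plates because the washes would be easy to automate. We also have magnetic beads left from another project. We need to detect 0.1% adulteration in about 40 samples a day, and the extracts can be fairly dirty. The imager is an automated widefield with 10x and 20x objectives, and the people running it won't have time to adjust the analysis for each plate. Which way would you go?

I'd grow the products in the glass-bottom plates, with ligation done beforehand in a PCR plate. Automated washes remove food residues before amplification and imaging, and anchored products stay separate in one focal plane, which gives fixed analysis settings their best chance. Tube amplification avoids capture losses, but carries inhibitors along and can give clumps and uneven deposition.

Target mitochondrial sequences, which are abundant and survive processing well. Start with a few hundred nanograms of fragmented, denatured DNA, about 10 nM of each padlock and a thermostable ligase. Capture through the target strand so that unreacted padlocks wash away, then amplify with phi29 for 60 to 90 minutes at 30 to 37 °C. On streptavidin-coated glass, include 15% PEG 4000 during amplification to get about one bright, round spot per captured circle. Without it, products spread into faint shapes with several peaks, which software misses or splits. Image at 20x, with beef in green and horse and pork in Cy3 and Cy5, where debris fluoresces less. Reject objects that are bright in several channels.

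At 0.1%, 100,000 beef products correspond to roughly 100 adulterant products, giving 10% counting error, so pure beef must give far fewer false spots than that. If beef spots crowd, dilute that padlock with a known proportion of unligatable competitor. Mitochondrial content varies between tissues, so calibrate against weighed meat mixtures and treat percentages as approximate. Forty samples in duplicate leave sixteen wells for blanks, pure beef and standards.

The best PEG level may differ on your coating, so first compare 0, 10, 15 and 20% for spot count, brightness and roundness. I'd spend the rest of the pilot on 0, 0.1 and 1% meat mixtures in your dirtiest cooked products, across three days and two coating lots, with the analysis locked after day one. Include a fivefold dilution of each extract, since counts that fall much less than fivefold reveal inhibition or crowding.

Plate washes won't rescue an inhibited ligation, so if you see inhibition, use the beads, assuming they're streptavidin, to capture and wash the targets first. I'd switch to your postdoc's format if the coating proves inconsistent or surface capture leaves too few counts.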